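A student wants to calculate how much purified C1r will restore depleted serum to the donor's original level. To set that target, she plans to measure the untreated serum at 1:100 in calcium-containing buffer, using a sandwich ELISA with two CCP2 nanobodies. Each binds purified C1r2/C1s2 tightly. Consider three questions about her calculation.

Serum C1r resides mostly in calcium-dependent C1, which probably conceals these nanobodies' epitopes.

**How could her target be wrong?** It could be near zero, making her add far too little C1r. Tight tetramer binding offers no assurance, because tetramer lacks C1q.

**What should she change?** She should prepare ELISA samples and standards with 5 mM EDTA and no calcium, since hundredfold dilution alone can fail. Serum intended for activity assays must remain EDTA-free.

**How can she check, given limited evidence?** She should test both diluents on serum and purified C1r. Improvement in serum alone indicates unmasking.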